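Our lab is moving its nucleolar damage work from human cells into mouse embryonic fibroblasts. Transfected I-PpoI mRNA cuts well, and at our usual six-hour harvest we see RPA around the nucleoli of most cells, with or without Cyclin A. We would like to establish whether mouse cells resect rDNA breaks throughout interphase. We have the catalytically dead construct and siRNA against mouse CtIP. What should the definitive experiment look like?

The most valuable change is to harvest earlier. Your images show that both populations can accumulate RPA by six hours, but human cells can look the same despite a strong initial preference for S/G2. In them, G1 cells have little nucleolar RPA during the first two hours and start gaining it at around four. Your fibroblasts may have passed through that stage unobserved.

1. Transfect parallel coverslips with active or dead enzyme, and fix at 0, 1, 2, 4 and 6 hours.
2. Stain for RPA, Cyclin A and γH2AX. Verify that early damage is similar with and without Cyclin A, ideally staining for the nuclease too. A cell that has not been cut has nothing to resect.
3. Base your main comparison on the first harvest at which both populations are clearly damaged and S/G2 cells have RPA above background. Two hours is a sensible guess, but the human timings rest on limited evidence and may shift in mouse cells.
4. Include foci within nucleoli as well as around them, since RPA can arrive before caps form. A cap alone does not count.
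5. Take the positivity cutoff from the dead enzyme. For each population and harvest, divide the number of damaged RPA-positive cells by the number of damaged cells, and plot against time.
6. Confirm that CtIP knockdown lowers the signal and that RPA2 Ser4/Ser8 phosphorylation accompanies it.

If S/G2 rises first and G1 catches up, conclude that prompt resection depends on stage and that G1 resection follows prolonged exposure. Continued recutting might explain the latter, although this design cannot exclude G1 simply being slower. If both rise together from the first detectable damage, you will have much better grounds for proposing that mouse cells resect readily throughout interphase.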